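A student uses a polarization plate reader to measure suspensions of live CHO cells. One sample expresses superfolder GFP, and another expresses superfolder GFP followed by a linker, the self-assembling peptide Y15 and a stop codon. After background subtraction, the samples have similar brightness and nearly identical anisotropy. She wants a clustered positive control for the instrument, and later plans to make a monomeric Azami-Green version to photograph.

**What should she change first?** She should put Y15 at the N-terminus or append HA after it. More cells won't help, because Y15 can assemble poorly at the extreme C-terminus.

**How will she know it worked?** Anisotropy should roughly halve at matched expression. Evidence for this rule is narrow, so she should measure her original construct alongside both redesigns.

**Will the monomeric version show spots?** It probably won't, even if low anisotropy indicates clustering. Visible puncta seem to require cargo oligomerization, so she should photograph tagged tetrameric Azami-Green.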